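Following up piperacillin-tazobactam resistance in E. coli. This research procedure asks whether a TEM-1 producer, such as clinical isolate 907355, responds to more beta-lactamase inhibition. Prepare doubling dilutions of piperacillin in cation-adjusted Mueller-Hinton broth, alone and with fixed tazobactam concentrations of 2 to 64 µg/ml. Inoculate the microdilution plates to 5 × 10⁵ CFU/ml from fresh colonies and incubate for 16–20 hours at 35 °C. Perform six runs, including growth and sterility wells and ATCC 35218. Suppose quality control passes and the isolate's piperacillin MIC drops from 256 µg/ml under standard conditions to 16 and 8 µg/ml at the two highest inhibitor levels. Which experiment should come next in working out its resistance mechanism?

Next, test for TEM-1 overproduction. Measure nitrocefin hydrolysis per milligram of cell extract protein against a susceptible TEM-1 producer such as ATCC 35218, and pair this with blaTEM-1 copy number by qPCR and sequencing of the gene and its promoter.

The 16- to 32-fold fall in MIC indicates that resistance depends largely on a beta-lactamase that can still be inhibited, but which overwhelms the standard 4 µg/ml of tazobactam. Could 32 or 64 µg/ml of tazobactam simply be stopping growth itself? It has weak activity against E. coli, and the plates answer the question: MICs of 16 and 8 µg/ml mean that the isolate grew in wells holding those same tazobactam concentrations with less piperacillin. Had the inhibitor been sufficient alone, the entire row would have been clear.

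Excess enzyme is therefore the leading explanation. High activity with an unchanged coding sequence would support it, with raised copy number pointing to gene amplification or a multicopy plasmid, and promoter changes pointing to stronger transcription.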